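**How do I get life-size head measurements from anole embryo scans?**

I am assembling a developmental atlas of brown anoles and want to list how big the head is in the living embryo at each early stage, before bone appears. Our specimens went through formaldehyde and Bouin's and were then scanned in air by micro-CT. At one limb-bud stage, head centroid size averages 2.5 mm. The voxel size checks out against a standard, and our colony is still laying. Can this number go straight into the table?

A value like yours is the end product of dissection, fixation and scanning, and the voxel check vouches only for the image scale. Bouin's contracts soft embryonic tissue, probably by drawing out water, and the scanner then accurately records a smaller head.

The loss can exceed the commonly assumed 10–20%. For young mouse heads, expect around 26–27% in linear terms, which leads to this rule:

fresh centroid size ≈ fixed centroid size / 0.735

Your 2.5 mm becomes roughly 3.4 mm. Adding the lost percentage back would not get you there, and a cube root would be wrong because the loss is not a volume.

Treat 3.4 as a placeholder. The factor has a narrow basis in mice, labs do not all see the same thing, and it may not transfer to lizards. Since you have eggs, measure your own:

1. Allocate embryos from each female across the fixatives you are considering. Stage them by somites where possible, or by your usual anole series.
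2. Image each one immersed and identically posed before fixation, after fixation and after CT.
3. Mark the same points on all images, then express each mean centroid size as a fraction of the fresh mean. Divide your atlas values by the post-scan fraction, checking several stages.
4. Align the landmarks by Procrustes superimposition, regress out stage, and compute how far each specimen has moved from its fresh shape.
5. Repose and redigitize about ten on separate days, so you can tell processing effects from error. Fixed specimens sometimes just lie differently.

Publish the measured value and factor next to each rounded estimate, noting that a factor from photographs assumes similar contraction in every direction.

For future specimens, consider 4% formaldehyde with 5% glutaraldehyde overnight and an hour of iodinated contrast. Glutaraldehyde mixtures shrink mouse heads only about 2–8%. The 1% version keeps size best but can lose shape badly in air, so let step 4 guide your choice, and never pool raw sizes across recipes.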